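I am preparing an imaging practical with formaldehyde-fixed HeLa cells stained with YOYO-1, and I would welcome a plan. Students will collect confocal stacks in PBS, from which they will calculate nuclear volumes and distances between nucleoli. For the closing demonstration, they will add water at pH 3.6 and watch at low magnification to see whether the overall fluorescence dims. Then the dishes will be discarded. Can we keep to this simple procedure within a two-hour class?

Yes, you can. Adding acid directly causes trouble when people go on to measure the acidified nuclei. Even after formaldehyde fixation, HeLa nuclei lose about 40% of their volume within ten minutes in that water, making distances too short and densities too high. Direct acid also gives poor single-molecule images. Such work calls for fresh glucose oxidase buffer and three to five hours of gradual acidification.

Your students will take all their volumes and distances from the PBS stacks, which will already be saved when the acid arrives. The closing demonstration needs neither nuclear geometry nor individual flashes, so the quick addition suits it.

I would run the class as follows.

1. Before the session, fix, permeabilize and RNase-treat the cells. Stain them with 12 nM YOYO-1 for 45–60 minutes, wash, and keep them in PBS in the dark.
2. Check the microscope's pixel calibration and z-step, and choose an exposure that does not saturate the nuclei.
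3. Have each group collect stacks spanning several whole nuclei in PBS, and make sure the files open properly.
4. Have them outline the nuclei with a common threshold rule and multiply voxel count by voxel volume. They can mark the centers of the DNA-poor nucleoli and calculate separations from the calibrated coordinates.
5. Switch to low magnification and take a reference picture under gentle illumination.
6. Replace the PBS with the acidified water, and take further pictures of the whole field at unchanged settings. Give another dish plain PBS and the same exposures so that students can allow for ordinary bleaching.
7. Ask them to note whether the field dims, and then dispose of the dishes as usual.

Their measurements require no rescaling, because a later treatment cannot change an earlier image. Keep the two-hour slot and add the acid directly.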